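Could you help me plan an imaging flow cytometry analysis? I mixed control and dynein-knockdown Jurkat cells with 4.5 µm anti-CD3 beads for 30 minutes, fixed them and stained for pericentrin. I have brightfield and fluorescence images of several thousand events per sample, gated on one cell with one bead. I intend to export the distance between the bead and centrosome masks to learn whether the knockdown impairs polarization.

Short distances arise in two ways: the centrosome moves toward a surface contact, or the cell swallows the bead and brings it near the centrosome. Jurkat cells can engulf these beads efficiently, and your projected images cannot reliably separate the two. Your knockdown could therefore change the readout by changing uptake.

I would move this comparison onto flat glass.

1. Coat chambers with anti-mouse IgG (25 µg/ml, one hour, 37°C).
2. Bind mouse anti-CD3 to the cells (1 µg/ml, 20 minutes, on ice), plate for 15 minutes at 37°C, and fix.
3. Stain with phalloidin and rabbit anti-tubulin, then collect confocal stacks of at least 70 randomly encountered cells per condition.
4. Count centrosomes that are both centered and against the glass in xz and yz.

Uptake frequency is poorly documented, so measure yours by adding fluorescent anti-mouse IgG to newly fixed, unpermeabilized conjugates. Enclosed beads stay unlabeled. Even with primary T cells, keep beads only if uptake is rare, and score only external ones. Describe your existing measurements as proximity that engulfment might explain.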